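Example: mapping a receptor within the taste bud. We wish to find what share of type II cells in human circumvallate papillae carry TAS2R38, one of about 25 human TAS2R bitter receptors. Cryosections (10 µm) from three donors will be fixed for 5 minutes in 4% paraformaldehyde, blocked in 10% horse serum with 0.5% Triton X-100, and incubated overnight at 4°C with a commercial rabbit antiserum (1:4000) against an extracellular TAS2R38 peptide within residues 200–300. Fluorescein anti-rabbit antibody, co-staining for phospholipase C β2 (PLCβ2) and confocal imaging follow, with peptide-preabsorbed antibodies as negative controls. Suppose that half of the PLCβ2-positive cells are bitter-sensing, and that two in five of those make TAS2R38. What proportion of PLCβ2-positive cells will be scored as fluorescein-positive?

Let's start with 100 PLCβ2-positive cells. On our assumptions, 50 are bitter-sensing, and two in five of those, or 20 cells, make TAS2R38. To get from expression to a score, we need to ask whether the stain would add or lose many cells.

We could add cells if the antiserum also recognizes other TAS2Rs. Preabsorption wouldn't expose that, because the peptide would remove the cross-reacting antibodies along with the specific ones. If every bitter cell stained, we would score 50%, and even reaching 30% would require visible staining in a third of the bitter cells that lack TAS2R38. How likely is that? The family is quite divergent, TAS2R38 has no near-identical human paralogue, and the extracellular loops are among the most variable regions. An antiserum against a short peptide from there, diluted 1:4000, has little opportunity to bind relatives strongly. Staining cells transfected with other TAS2Rs would document its specificity, but nothing here gives us a reason to expect cross-reaction.

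We could lose cells if the epitope were masked or out of reach. However, five minutes in paraformaldehyde is a light fixation, and Triton with an overnight incubation should give good access throughout a 10 µm section, including to receptor held inside the cell. A few weakly expressing or glancingly cut cells may be missed, but we would have to lose half the positives to fall to 10%. Scoring cell bodies with a clear PLCβ2 outline in confocal stacks should keep that loss modest.

So we expect about 20% of PLCβ2-positive cells, or one in five, to be scored as fluorescein-positive, with some variation among the three donors. The preabsorbed sections should show only background.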